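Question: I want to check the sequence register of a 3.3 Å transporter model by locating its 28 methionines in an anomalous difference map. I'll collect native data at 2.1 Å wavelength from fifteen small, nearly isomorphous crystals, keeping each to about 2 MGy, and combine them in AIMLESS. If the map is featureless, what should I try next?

Best answer: Radiation damage will be everyone's first guess, but it is unlikely to erase methionine peaks at that dose. Consider instead that you are subtracting nearly equal numbers after rescaling them. Whatever the rescaling gets systematically wrong stays in the remainder, however often you measure. Your remainder is the roughly 1% difference between Friedel mates, and scaling error can probably smother it. You might then discard good crystals or doubt a correct register.

The choice of merging program can make or break a weak sulfur substructure search, and I suspect that the same holds for your map. So reprocess before you recollect. Put every consistently indexed, unmerged data set into phenix.scale_and_merge, with Friedel mates apart, for local scaling and anomalous weighting. Keep crystals whose individual anomalous correlation is around zero, as most may be. Recalculate the map with the same model phases. If merging was the obstacle, peaks should appear, starting with the best-ordered methionines.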